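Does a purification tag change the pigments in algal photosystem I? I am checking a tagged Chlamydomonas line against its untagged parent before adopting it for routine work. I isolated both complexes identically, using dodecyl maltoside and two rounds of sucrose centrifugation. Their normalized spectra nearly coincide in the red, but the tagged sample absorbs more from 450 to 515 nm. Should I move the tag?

Not yet. Unequal leftovers of loosely attached carotenoid can cause that bump even after two gradients. Rerun both samples together on fresh sucrose gradients in mild detergent and collect matching bands. Normalize to the 550–750 nm area, assuming equal chlorophyll counts, and compare tagged minus parent before and after.

Disappearance with an unchanged red region indicates loose pigment. Partial fading calls for another round. Suspect the tag only if the bump holds steady beyond parental batch variation, then confirm by pigment analysis. Support is limited to cyanobacteria, and weakly bound antenna pigments might also wash off, so keep both comparisons.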